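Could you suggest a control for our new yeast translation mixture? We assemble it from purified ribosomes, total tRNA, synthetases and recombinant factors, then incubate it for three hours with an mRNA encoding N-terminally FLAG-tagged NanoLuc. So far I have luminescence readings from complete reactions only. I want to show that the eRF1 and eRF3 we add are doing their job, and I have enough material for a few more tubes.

A luciferase can still glow with extra residues on its tail. Without release factors, a mismatched tRNA may eventually decode the stop codon, so hours of incubation can yield nearly normal light. Compare product lengths instead.

Run reactions with and without both factors, and blot for FLAG. Expect an added 0.11 kDa per codon up to the next in-frame stop or transcript end. Digest an aliquot with RNase A. Larger bands that persist suggest readthrough, while a vanishing shift indicates peptidyl-tRNA.

This rests on one human system, and laboratories disagree, so check both light and size in yeast.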